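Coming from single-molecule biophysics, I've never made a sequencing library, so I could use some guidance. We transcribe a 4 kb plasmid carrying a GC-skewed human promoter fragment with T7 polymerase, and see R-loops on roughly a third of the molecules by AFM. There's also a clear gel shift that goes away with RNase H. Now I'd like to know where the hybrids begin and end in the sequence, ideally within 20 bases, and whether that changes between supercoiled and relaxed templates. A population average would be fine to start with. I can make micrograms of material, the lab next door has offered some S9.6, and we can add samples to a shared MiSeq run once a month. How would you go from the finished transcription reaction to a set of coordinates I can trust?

I'd use non-denaturing bisulfite footprinting with amplicon sequencing. Bisulfite converts exposed cytosines on the displaced strand, so each R-loop leaves a tract of C-to-T changes. With a third of molecules positive, you don't need S9.6, and the library is just two PCRs.

1. Transcribe supercoiled and relaxed templates in triplicate. Include untranscribed and RNase H-treated controls for each, since supercoiling alone can expose bases.
2. Treat with proteinase K, then clean up gently without heating. Check that the gel shift survives, and leave the plasmid uncut, because releasing supercoils can collapse loops.
3. Treat about 0.5 to 1 µg with bisulfite following the Chédin lab's SMRF-seq protocol, at 37°C with every denaturation step omitted. Then desulphonate and purify.
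4. Amplify with a uracil-tolerant polymerase for about 15 to 20 cycles, using primers with Illumina overhangs. Place them outside the loop region estimated by AFM, keeping products under about 500 bp.
5. Bead-purify, add indexes with about eight more cycles, purify again and pool. Request paired 300-base reads and tell the operator that these are low-diversity amplicons needing PhiX. Ten thousand pairs per sample is plenty.
6. Align with Bismark in non-directional mode, separate the original strands, and call runs of converted cytosines above control levels. Report each edge as the interval between the last unconverted and first converted cytosine.

Trust tracts that lie on the non-template strand, require transcription and disappear with RNase H. Their frequency should roughly match AFM, and you can then compare start and end distributions between topologies.

Check cytosine spacing before ordering primers, because it sets your resolution and a G-rich strand may have gaps exceeding 20 bases. If the loops won't fit within a MiSeq amplicon, use a longer one with PacBio or nanopore sequencing.

If cytosines are too sparse, try mung bean nuclease (5 U in 100 µl, overnight at 37°C). It removes the displaced strand and cuts the junctions while largely sparing the hybrid, whereas S1 can shift the edges. Purify, pull down with S9.6, make a single-stranded DNA library and look for pileups of read starts. That dose is for genomic DNA, so titrate it and check accuracy on a synthetic junction.

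While waiting for the run, clone one bisulfite PCR product and Sanger-sequence 30 to 50 colonies. A handful should carry footprints, confirming that the chemistry works.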